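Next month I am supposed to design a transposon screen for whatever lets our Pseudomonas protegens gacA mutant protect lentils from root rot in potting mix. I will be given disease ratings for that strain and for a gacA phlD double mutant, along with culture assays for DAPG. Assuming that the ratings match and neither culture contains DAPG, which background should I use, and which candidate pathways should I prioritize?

Before hunting for a new mechanism, I have to know whether the familiar one is excluded, and those data would not exclude it. Without GacA and PhlD, this species can still make DAPG from phloroglucinol added to agar. In peas, removing the later-acting phlA weakens protection where removing phlD does not, possibly because the surroundings provide phloroglucinol. That is known for one strain in pasteurized mix, so I must check ours on lentils.

I will delete phlA in frame in our gacA parent and compare all three strains in pots. I will also measure DAPG and inhibition on potato dextrose agar containing 50 µg/mL phloroglucinol, with solvent and phloroglucinol-only plates.

If only the phlA deletion loses protection, and it alone fails to respond to feeding, DAPG stays my leading candidate. I would then complement phlA, compare colonization and measure both compounds in the mix. If neither deletion matters, I can screen for other pathways in the phlA deletion background. The library waits until those pots are scored.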